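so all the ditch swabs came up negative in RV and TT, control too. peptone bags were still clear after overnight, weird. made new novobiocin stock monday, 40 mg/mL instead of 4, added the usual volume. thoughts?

It's almost certainly the novobiocin. The usual volume of that stock gives ten times the dose, and clear peptone means growth stopped before the RV and TT. Ditch swabs should turn it cloudy overnight, so record this run as invalid.

1. Dilute the stock 1 in 10 in sterile water, or add a tenth of the volume, and relabel it. Discard any media made with the overdose.
2. Confirm by putting a light inoculum of your control into peptone with no novobiocin, the correct dose and Monday's dose. Overnight growth in only the first two settles it. If only the plain one grows, remake the stock. If none grows, check the incubator temperature, control culture and peptone batch.
3. Put out fresh swabs, and repeat anything else run with that stock since Monday.

If you still have the bags and can't resample, drain and rinse the swabs, move them into plain buffered peptone water, and incubate for 18 to 24 hours at 37°C before going into RV and TT. A positive would count, but a negative wouldn't be trustworthy.

You could also leave novobiocin out if your protocol allows, since plain peptone is standard and gentler on stressed cells. If you keep it, write the volume per bag on the stock tube.

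On the rerun, also streak the incubated peptone straight onto XLT-4 and record that result separately, since both broths can miss Salmonella from surface water even when the control grows.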